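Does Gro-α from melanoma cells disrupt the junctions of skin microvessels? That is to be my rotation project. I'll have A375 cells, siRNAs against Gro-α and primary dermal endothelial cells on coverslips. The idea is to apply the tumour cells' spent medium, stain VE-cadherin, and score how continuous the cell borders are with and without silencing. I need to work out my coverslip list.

Tumour medium can be far stronger than a response requires: U87 glioblastoma medium still switches on ERK in brain endothelium when diluted fiftyfold. If mine is similarly potent, borders might look equally ragged with or without a good knockdown, and I'd wrongly write off Gro-α.

My list therefore needs non-silencing and knockdown media at full strength, both again at 1:20, and a serum-free baseline, all stained together. I'm borrowing 1:20 from U87 IL-8, where it works. It's unproven for melanoma, but coverslips are cheap. Both strengths go in my report.

I'll equalise A375 numbers and measure Gro-α by ELISA for three independent siRNAs. I'll start by fixing at 10 minutes, since in brain endothelium VE-cadherin mostly recovers by 30.

Clear protection at full strength would answer the question. With no protection at either strength, I'll try finding a dilution where control medium only partly disrupts the borders, then use a neutralising antibody if needed. With protection only after dilution, I'll stay there, restore Gro-α to the diluted control's level, and count it as a contributor at that dose if disruption returns to match the control.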